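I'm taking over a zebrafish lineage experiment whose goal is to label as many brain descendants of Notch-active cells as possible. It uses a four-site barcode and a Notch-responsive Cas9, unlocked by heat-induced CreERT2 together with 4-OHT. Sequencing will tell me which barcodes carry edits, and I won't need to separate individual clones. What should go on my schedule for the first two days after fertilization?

The standard single shock leaves most brain barcodes in this system unedited, so I'd miss lineages that did signal. Going to three, widely spaced, scarcely changes the gel. Cycling after an early shock edits the majority.

I'll give 35 minutes at 37°C at 8 hours, then 10 µM 4-OHT overnight. Starting at 24 hours come sixteen cycles in drug, each 25 minutes at 37°C and 45 at 28.5°C, with fresh drug after four cycles and a final four-hour soak at 28.5°C.

Coverage matters more to me than small deletions, so the full program goes on my calendar.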